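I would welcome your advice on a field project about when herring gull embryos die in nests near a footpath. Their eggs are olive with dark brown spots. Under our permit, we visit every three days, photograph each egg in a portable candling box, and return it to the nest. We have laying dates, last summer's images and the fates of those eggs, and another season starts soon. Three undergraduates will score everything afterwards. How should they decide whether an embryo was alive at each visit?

Build the scoring around how cleanly the air cell is outlined. Students will instinctively hunt for vessels and blood rings, which olive, spotted shells can conceal. Treating invisible vessels as death could inflate your mortality estimates and date deaths too early. The air-cell outline is a larger feature that stays crisp in life and fades as the contents decompose.

First, photograph both ends at every visit, and assemble a guide showing eggs of known status at each age.

Second, print this on the form: "Look at the bright space at the blunt end. Choose ALIVE if it has a sharp, smooth outline against the contents. Choose NOT ALIVE if the outline is fuzzy or the cavity is indistinct. Choose UNREADABLE if the image is poor. An embryo can be alive without visible vessels."

Third, use the pointed end to break ties. A distinct shadow edge is the stronger sign of life there, and even darkness adds support. A large shadow could simply be decomposed yolk.

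Fourth, follow last summer's hatched eggs to find the age at which the outline becomes reliably sharp, and treat fuzziness before that as undecided. Infertile eggs also lack a sharp outline, so look for an expanding, well-edged shadow at earlier visits before counting an embryo death.

Fifth, validate the form. Its support comes from ibis, with several cues used together, so it may perform differently in gulls. Have students score images outside the guide without knowing the outcomes. For each student, divide correct alive calls by all truly living cases, and correct dead calls by all truly dead cases. Calculate kappa between students, expecting considerable disagreement. Then compare the features, including vessels, by logistic regression against true status, with terms for scorer and repeated images of an egg.

Lastly, remove no egg on a photograph alone. An experienced colleague should recandle it for arrested growth, a wandering shadow, and fluid moving into the air-cell area with a gentle tilt.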